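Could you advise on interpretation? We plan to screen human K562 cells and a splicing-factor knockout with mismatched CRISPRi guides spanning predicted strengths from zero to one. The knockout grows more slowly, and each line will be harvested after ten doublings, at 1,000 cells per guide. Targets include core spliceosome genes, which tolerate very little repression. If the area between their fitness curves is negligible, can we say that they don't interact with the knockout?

Most people would worry about the unequal growth rates, but harvesting at matched doublings takes care of that.

My concern is that one number will summarise many doses, most of which may be unable to show a difference. Whatever cannot respond waters down whatever does. Biochemists meet this with the kinase Akt, which binds so few copies of a target complex that a marked change in those copies vanishes when the whole pool is assayed.

Your medium and strong spliceosome guides may deplete both lines as far as the assay can register. Any added sensitivity in the knockout would then appear only with the weakest guides, leaving a tiny area, and you would declare no interaction just where one is most plausible. That is a known failure in bacteria. I can only suspect it in K562, so plot the individual guides and look for a long shared floor.

Alongside area, compare the lines' fitted fitness at zero predicted strength. Don't pin the fits to zero there, and don't discard flat, depleted curves. Calculate 95% intervals that include replicate variation, and report the union of genes flagged by either score. Claim no detectable interaction only if both intervals are narrow around zero and the weakest guides remain above the floor.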